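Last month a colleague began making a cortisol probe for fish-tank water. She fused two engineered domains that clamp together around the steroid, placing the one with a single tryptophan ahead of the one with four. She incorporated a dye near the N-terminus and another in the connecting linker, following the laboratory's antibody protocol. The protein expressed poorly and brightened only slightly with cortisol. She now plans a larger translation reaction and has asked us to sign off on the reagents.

Rebuild the probe with just the N-terminal dye, followed by the four-tryptophan domain, before buying more reagents. Tryptophan quenches only at close contact, and her layout puts the poorer quencher beside the terminal label. The linker dye may also keep both labels dim even after cortisol binds. Suppressing two amber codons probably explains some of the low yield, but making more protein will not improve its fold response.

She should leave about eight flexible residues after the labelled tag and fifteen between domains, and purify through a C-terminal tag. ATTO520 is a sensible first dye.

She should then read equal concentrations with solvent alone (F0), with saturating cortisol (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). If Fden/F0 is near one, the dye or its position needs changing. If that ratio is high but (Fsat − F0)/(Fden − F0) is small, quenching is plentiful and release needs the work.

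Support for this layout is narrow, so she should measure her original probe alongside it.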